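Mapping the histone H3.3 is meant to show where DNA's packaging proteins are replaced fastest. Yet at certain borders of silenced chromatin in fly cells, it peaks where directly measured replacement is slower than nearby. Possibly it is favoured there and simply stays a long time.

My other reading concerns the microbe Sulfolobus. When hydroxyurea slows its DNA replication, most DNA building blocks rise relative to RNA building blocks, probably because they go unused. In both cases I could mistake lingering material for brisk supply.

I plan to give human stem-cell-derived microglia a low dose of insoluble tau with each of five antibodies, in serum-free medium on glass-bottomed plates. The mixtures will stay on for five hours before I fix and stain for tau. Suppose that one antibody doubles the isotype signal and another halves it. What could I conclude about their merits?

I would again be reading a supply rate from a stock that is also being consumed, and stocks swell when consumption falters. Tau corresponds to the histone or the building blocks, engulfment to their supply, and lysosomal digestion to their replacement or use. My bright antibody might just leave tau undigested, and I might discard the better clearer.

In primary mouse microglia, anti-tau IgG1 can roughly halve staining, whereas preventing Fcγ receptor binding roughly doubles it, probably because complexes enter but are poorly degraded. For human cells that is only a suspicion, so I could not yet name a winner. I'll stain a distant epitope, divide tau spot area per viable cell by the isotype value, and test an effectorless version of the dim antibody. If it works through Fc-dependent clearance, tau should rebound, and a pHrodo label should show the original reaching acidic compartments. Given both, I'll rank by tau lowering across three preparations.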